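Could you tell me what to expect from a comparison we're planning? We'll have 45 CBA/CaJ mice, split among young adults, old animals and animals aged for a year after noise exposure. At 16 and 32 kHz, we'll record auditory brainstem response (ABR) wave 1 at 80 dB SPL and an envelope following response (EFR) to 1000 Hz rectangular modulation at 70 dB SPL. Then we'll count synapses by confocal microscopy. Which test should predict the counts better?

In mice like yours, wave 1 predicts broad synapse loss better at 60 dB SPL than at 80. Expect the EFR to win as your plan stands, but to roughly tie with a 60 dB ABR. Recording only at 80 would sell the ABR short.

Add 5 ms tone pips at 60 dB, averaging 512 artifact-free trials per frequency. Fit the counts to each measure separately and compare cross-validated errors in the same ears. Rank the two tests only once the 60 dB amplitude is in the comparison.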